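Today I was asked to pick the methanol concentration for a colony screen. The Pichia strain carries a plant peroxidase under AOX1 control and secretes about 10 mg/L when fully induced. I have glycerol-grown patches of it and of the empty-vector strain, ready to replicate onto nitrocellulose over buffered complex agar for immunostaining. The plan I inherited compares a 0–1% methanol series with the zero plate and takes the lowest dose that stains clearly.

Can I use the zero plate as my baseline? That becomes unreliable with strong secretors, around a gram per liter, whose uninduced output is probably enough to saturate the stain. Mine makes about a hundredth of that at full induction, so its uninduced output should sit near background. I will follow the plan, keeping the zero plate away from methanol vapor and developing every membrane equally, with the empty-vector patches alongside. I expect color to emerge around 0.05–0.2%, and I will take the lowest dose that gives clear staining.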